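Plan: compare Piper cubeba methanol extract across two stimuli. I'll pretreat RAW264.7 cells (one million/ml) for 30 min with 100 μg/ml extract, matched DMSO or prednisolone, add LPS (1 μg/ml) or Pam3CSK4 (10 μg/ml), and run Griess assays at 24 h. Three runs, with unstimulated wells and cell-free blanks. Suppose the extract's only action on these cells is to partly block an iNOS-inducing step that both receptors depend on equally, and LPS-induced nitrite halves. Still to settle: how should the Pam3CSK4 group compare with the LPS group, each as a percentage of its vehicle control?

I start with the pathways. LPS acts through TLR4, using both MyD88 and TRIF, while Pam3CSK4 acts through TLR2/1 and MyD88. That difference could matter for an inhibitor of the TRIF and interferon arm, but here the blocked step is one both receptors depend on equally. The same partial block should therefore remove a similar fraction of iNOS induction in each group.

Could cell death be lowering the nitrite? A crude extract at 100 μg/ml can be toxic, and it would need to remove something like half the productive cells to explain the whole drop. But the supposition is that blocking this step is its only action, which excludes killing. A viability reading on the same wells would check that premise in the real experiment, but it doesn't alter the prediction.

I also wonder whether the two responses differ enough in size to distort the percentages. Pam3CSK4 often yields less nitrite than LPS, so basal nitrite could make up more of its signal. As a rough illustration, with a 1 μM baseline, halving the induced part of a 30 μM signal leaves 52%, while doing so for a 10 μM signal leaves 55%. The response would have to be close to background for this to matter much, and RAW264.7 cells at this density and dose should give measurable nitrite by 24 hours. The unstimulated wells allow that correction, and cell-free blanks containing extract cover its colour.

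I therefore expect the extract-treated Pam3CSK4 group to fall to about 50% of its own vehicle control, much like the LPS group, even if the absolute nitrite concentrations differ.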